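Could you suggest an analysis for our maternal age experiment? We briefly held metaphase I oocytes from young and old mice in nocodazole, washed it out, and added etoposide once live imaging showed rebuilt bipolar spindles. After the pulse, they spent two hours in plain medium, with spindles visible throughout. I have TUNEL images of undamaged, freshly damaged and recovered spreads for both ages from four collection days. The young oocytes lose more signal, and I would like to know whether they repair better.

Your spindles had reformed before the damage began and stayed present during recovery. That order matters because damaged bivalents that recover without microtubules become disorganised, and their TUNEL signal can then fall while breaks remain, probably through poor enzyme access. It takes damage and spindle loss together, and your oocytes never had both at once. Nocodazole alone leaves undamaged chromosomes structurally normal, so the earlier hold gives no reason to depart from the standard analysis.

1. Confirm that the samples from each day were stained together and imaged at the same settings, without saturated pixels. Code the files so that the person measuring them does not know the age or treatment.

2. Apply your usual spread quality criteria to every group. Draw chromosome masks on the DNA channel, measure mean TUNEL intensity inside them, and subtract local background to obtain one value per oocyte.

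3. Average those values for each age, condition and day. Check that freshly damaged oocytes sit well above undamaged ones, since a small difference would make the next calculation unstable.

4. For each age on each day, calculate the fraction remaining as (recovered − undamaged)/(freshly damaged − undamaged). Use each age's own reference samples. This is the most important step for your question, because old and young oocytes may differ in both their baseline and the damage they initially receive.

5. Compare the fractions between ages, paired by day. Treat the four collections as your replicates, provided they used different mice, and plot every pair along with the mean difference and its confidence interval.

If the young oocytes consistently retain a smaller fraction, report that they repair more of the TUNEL-detectable damage within two hours. Describe the washout and spindle imaging in your methods so that readers can see the order of treatments.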